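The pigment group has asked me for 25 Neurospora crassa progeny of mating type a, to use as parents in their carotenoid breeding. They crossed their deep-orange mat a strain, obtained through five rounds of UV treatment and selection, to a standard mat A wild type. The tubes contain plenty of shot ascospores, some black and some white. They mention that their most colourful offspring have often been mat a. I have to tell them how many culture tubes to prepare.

Five rounds of UV, together with those white spores, make me wonder which meiotic products are surviving. White ascospores are generally inviable, and the orange parent could carry rearrangements or harmful mutations. If the losses are linked to mating type, the living progeny will depart from 1:1, and randomly picking 50 will not fix it. I will ask about known rearrangements and treat one half as unverified.

The colourful offspring do not settle anything. A type can be overrepresented among the best producers relative to a low overall share. I need its frequency, p, in the whole viable population. I cannot borrow that from another species or cross, and this pair may prove not to be skewed at all.

I will therefore raise a pilot of 100 isolates. I will plate sparsely, heat-activate as usual for Neurospora, allow time for late germination, and pick every germling on each plate used, whatever its vigour. I will record how many establish and type them against fertile A and a testers without regard to colour.

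For k = 25, the average number to type is k/p. For about 95% assurance, I need the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. If p were 0.30, those numbers would be about 84 and 108. Repeating the calculation at the lower confidence limit, about 0.22 in that case, would give 150. I then divide by the establishment rate, so at 75% I would ask for 200 tubes in all. The pilot isolates count toward the total.

If the group cannot wait for a pilot, I will budget on a pessimistic 0.20, meaning 165 viable isolates, and freeze spare ascospores. Either way, I will finish by typing against both testers and checking the observed fraction and its binomial interval against the value I planned with.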